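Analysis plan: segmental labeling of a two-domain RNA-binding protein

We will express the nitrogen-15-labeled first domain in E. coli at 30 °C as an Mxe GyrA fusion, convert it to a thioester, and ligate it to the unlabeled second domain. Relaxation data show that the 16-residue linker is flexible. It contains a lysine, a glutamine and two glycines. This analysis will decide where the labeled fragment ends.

The usual choice would be lysine or glutamine, following cleavage tables. However, these can lose nearly half the fusion to hydrolysis before harvest. We will start with glycine, which, despite its reputation, typically loses under a tenth and releases ample thioester with 200 mM MESNA (pH 7.4, room temperature, at least 12 hours).

Because results vary between laboratories, we will pilot two junctions unlabeled. On thiol-free gels, we will divide band intensities by molecular mass and calculate loss as free intein/(free intein + fusion). Recovery of ligated product will settle the choice.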